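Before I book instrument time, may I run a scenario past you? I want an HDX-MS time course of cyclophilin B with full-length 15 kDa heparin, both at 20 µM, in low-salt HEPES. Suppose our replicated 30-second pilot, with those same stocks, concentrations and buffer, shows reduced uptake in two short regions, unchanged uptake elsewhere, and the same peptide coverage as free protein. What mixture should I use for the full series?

Use the equimolar mixture from the pilot. At 20 µM, your 15 kDa heparin comes to 0.30 mg/mL.

Small proteins with long heparin chains in low salt do deserve a second look, because a 1:1 mixture can make the whole sequence seem protected and cost much of the peptide map. When that happens, the usual starting point becomes about five proteins per chain with a 30-second label. The effect is not consistent across labs, which is why it should be checked on the protein at hand.

The pilot you describe would be that check. Protection limited to two regions means there is no blanket effect, and coverage equal to that of free protein means you are not losing the map. Because the stocks and buffer are the same, the result applies directly. Cutting the heparin could simply leave more protein unbound and shrink your signal.

Prepare matched bound and free samples, retain the 30-second point, and add your longer times in replicate. Keep the quench and digestion unchanged, and book the full series at 1:1.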